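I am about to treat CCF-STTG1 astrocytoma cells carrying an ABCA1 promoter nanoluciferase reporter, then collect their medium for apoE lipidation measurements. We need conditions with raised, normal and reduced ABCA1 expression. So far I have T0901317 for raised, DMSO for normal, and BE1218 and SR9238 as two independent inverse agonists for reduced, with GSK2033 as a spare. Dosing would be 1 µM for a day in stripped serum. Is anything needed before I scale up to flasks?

Yes, spend a few plates finding out which way each compound moves your reporter. Your two reduced conditions may go in opposite directions. In astrocytoma cells BE1218 can behave as a partial ABCA1 agonist, although its relatives SR9238 and GSK2033 push the signal under baseline. Similar molecules can assemble different coregulators on LXR, so a published label and a family resemblance are poor grounds for an assignment.

First, run replicated dilution series of all four ligands with DMSO controls, using the medium and exposure planned for the flasks. Cap the test compounds at 1 µM to begin with, since SR9238 can raise nanoluciferase signals spuriously above that.

Second, express each reading as 100 × (compound − DMSO)/(T0901317 maximum − DMSO). Full agonists level off around 100, partial agonists level off at a smaller positive value, and suppressors fall below zero.

Third, allocate flasks by the signed value at 1 µM, without ordering compounds that replicate error cannot separate. Pencil in BE1218 as an intermediate inducer and promote GSK2033 to second suppressor. That expectation has limited support and disagrees with earlier descriptions, so change it if your curves say otherwise.

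Fourth, corroborate with SRC1 coactivator TR-FRET on LXRα and LXRβ, giving more weight to β potency. Complete recruitment does not guarantee complete induction. Do not substitute a corepressor assay, in which SR9238 resembles an agonist.

Fifth, challenge any compound that fails to recruit with 3 µM 24-hydroxycholesterol to reveal antagonism. Even a clear drop below DMSO leaves inverse agonism unproven, because the cells still have sterols of their own.

Finally, confirm the groups by endogenous ABCA1 transcripts and a viability test. Allow for PXR activation by T0901317 and the reported PXR, FXR and RXR activity of GSK2033 when interpreting apoE changes. Primary astrocytes, animals, other promoters and hepatic lipogenesis would each require fresh testing.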